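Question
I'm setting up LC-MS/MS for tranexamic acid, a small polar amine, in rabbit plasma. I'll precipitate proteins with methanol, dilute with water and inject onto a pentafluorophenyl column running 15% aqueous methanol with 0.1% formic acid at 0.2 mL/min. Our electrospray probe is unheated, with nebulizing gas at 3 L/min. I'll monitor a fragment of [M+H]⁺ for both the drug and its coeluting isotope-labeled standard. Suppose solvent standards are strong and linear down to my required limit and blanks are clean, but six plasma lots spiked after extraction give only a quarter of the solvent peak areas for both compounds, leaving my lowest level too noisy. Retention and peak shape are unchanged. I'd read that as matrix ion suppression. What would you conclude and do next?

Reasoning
Your spikes went in after extraction, so poor recovery cannot explain the loss. Methanol in the extract could act as a strong injection solvent, but that should disturb retention or peak shape. An interfering compound in the monitored transition would add signal. An equal fall in drug and labeled standard points to ionization, and although the standard corrects the ratio, it cannot restore the missing ions.

The remedy depends on what reaches the spray with the drug. Phospholipids are the usual suspects, and methanol does extract them. At 15% methanol, though, they should mostly stay on the column. Accumulated lipid could bleed off, but that would tend to suppress subsequent solvent standards too. I would not start by buying lipid removal plates.

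Methanol precipitation also leaves much of the plasma salt in solution. Sodium is abundant and tightly regulated, which fits a similar loss in six lots. Pentafluorophenyl silica phases are known to show cation exchange, so with only formic acid in the eluent, sodium may trail beyond the void into your amine's window. There it can hinder ion release and divert the drug, which also has a carboxyl group, into sodium adducts that your transition cannot see. An unheated probe spraying 85% water probably makes this worse because the droplets dry slowly.

Further dilution might ease suppression, but it also spends analyte you cannot spare, while injecting more adds salt in proportion. Separating the two is more promising.

I am confident that this is matrix suppression, and I think salt is the likeliest cause, though that is unproven. Infuse the drug after the column while injecting blank plasma extract, following its usual transition alongside the sodium adduct at m/z 180 and sodium formate clusters. A dip in protonated drug where those ions rise would implicate salt and show where the clean window lies. Then lower the starting methanol to move the drug into that window, and accept the change when your lowest level is precise in all six lots.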